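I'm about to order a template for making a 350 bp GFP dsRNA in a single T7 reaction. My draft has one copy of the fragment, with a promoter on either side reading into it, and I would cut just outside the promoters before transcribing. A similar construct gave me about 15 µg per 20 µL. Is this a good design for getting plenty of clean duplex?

Turn the promoters outward and give each its own copy of the fragment. Expect roughly three to seven times more dsRNA, probably because polymerases no longer meet head-on. Separate the promoters by about 225 bp, and keep the copies as direct repeats so that both strands are made.

Add three terminators after each copy, linearize in the backbone, and treat the product with DNase and RNase T1 before purifying. Terminators plus trimming give fewer apparent multimers than run-off. Few conditions have been tested, so check the gain beside your old design.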